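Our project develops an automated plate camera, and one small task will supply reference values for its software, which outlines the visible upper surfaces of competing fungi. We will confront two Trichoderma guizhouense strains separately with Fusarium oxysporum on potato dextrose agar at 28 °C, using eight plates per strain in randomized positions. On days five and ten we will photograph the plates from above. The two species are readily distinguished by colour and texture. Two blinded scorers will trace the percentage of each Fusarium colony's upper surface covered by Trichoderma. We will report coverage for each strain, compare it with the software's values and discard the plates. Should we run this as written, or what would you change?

It helps to ask what could make a traced percentage differ from what is really visible on the plate. The first candidate is mistaken identity, because two intermingled fungi can be hard to tell apart. Here their colours and textures are readily distinguished, and having two blinded scorers will reveal how much judgement enters at the boundaries. Blinding also keeps expectations from steering their outlines.

A second possibility is that Trichoderma covers the surface while Fusarium survives underneath. That would matter greatly if you were claiming that one strain kills better, since overgrowth and killing can look alike from above. Your software only outlines visible upper surfaces, however, and the scorers are judging those same surfaces. Whatever lives below cannot make that comparison wrong, so viability tests would add nothing, and discarding the plates loses nothing you need.

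Overgrowth could also obscure the original Fusarium edge, making the total colony area harder to judge. But the scorers and software face the same image, and serious ambiguity should show up as disagreement between the tracings. Differences in incubator temperature or drying could masquerade as a strain difference, but randomized positions guard against that, and eight plates per strain are reasonable for a small reference set. Even a plate that grows unusually still provides a valid picture to trace. Days five and ten offer two stages of the encounter, and you are not trying to estimate a growth rate between them.

Run it as written. I am confident the design suits its purpose, because the scorers measure the same visible coverage that the camera software is meant to outline.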